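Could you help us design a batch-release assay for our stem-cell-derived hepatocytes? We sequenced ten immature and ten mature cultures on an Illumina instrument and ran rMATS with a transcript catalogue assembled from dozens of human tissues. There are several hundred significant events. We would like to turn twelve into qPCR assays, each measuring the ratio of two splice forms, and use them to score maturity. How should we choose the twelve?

The usual approach is to take the smallest P values and largest inclusion changes, but that can select a ratio in which one form does not exist. rMATS draws its comparisons from your catalogue, much of which describes other tissues. Those unexpressed isoforms can make the significant list considerably longer, contributing true events as well as false structures. Probably the false ones pick up changing reads from expressed isoforms that share their exons or junctions, though this has not been tested. Some will pass even a severe cutoff.

Here is what I would do.

First, trim a copy of the catalogue to isoforms with evidence in either immature or mature cultures. Trim gently, or you will lose useful markers. Run rMATS on it with your existing alignments, so that mapping stays constant.

Next, line up the two result sets by coordinates, remembering that the inclusion path in one may be labelled as the alternative in the other. Note which calls appear only with the full catalogue. They remain eligible if they pass the next step.

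Then comes the decisive work, which is showing that each of the two forms is present. Ideally, each complete path should match a transcript in long reads or independent evidence from comparable hepatocytes. Without that, pool all twenty cultures and require split reads over every defining junction. For a cassette exon, check the skipping junction and both inclusion junctions one by one, as the inclusion sum can look healthy when one side has nothing. Pooling protects complete switches, which could be your best markers.

After that, calculate unsupported calls over all significant calls for each catalogue, and watch how the fraction moves as you raise the read minimum. This screen has not been validated, so borderline candidates deserve caution.

Finally, rank the supported events by effect size and consistency, and confirm both products by RT-PCR before committing to your twelve probe sets.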